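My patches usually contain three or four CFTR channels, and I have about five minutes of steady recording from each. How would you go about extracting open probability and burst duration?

Idealize the records and fit all conductance levels together, since overlapping openings hide individual bursts.

1. Filter at about 100 Hz, correct the baseline, and idealize by half-amplitude threshold, checking for rundown.
2. Count channels from the maximum simultaneous openings, ideally after locking them open with ATP plus 2 mM pyrophosphate. Undercounting inflates open probability.
3. Calculate open probability as mean baseline-subtracted current divided by unitary current and channel number.
4. Fit a closed, open and flickery-blocked model with dead-time correction, using Csanády's multichannel method or QuB. Calculate burst duration from the rates, treating each patch as one replicate.

If overlaps are rare, you can measure isolated bursts using a cutoff from the closed-time histogram, though this favors short bursts. When the count is uncertain, report NPo. Burst duration remains fairly reliable.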